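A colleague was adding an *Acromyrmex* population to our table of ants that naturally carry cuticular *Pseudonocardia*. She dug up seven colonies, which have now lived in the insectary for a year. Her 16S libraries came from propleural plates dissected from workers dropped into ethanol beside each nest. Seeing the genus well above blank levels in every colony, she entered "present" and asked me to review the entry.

The entry is correct. A positive becomes doubtful when the sampled workers have lived in captivity, where they can gain bacteria that wild ants lack, or when whole bodies were extracted, so that gut *Pseudonocardia* could pass for a cuticular population. Her workers were preserved beside the nest, so the colonies' later year indoors cannot have affected them, and the dissected plates place the signal on the cuticle. Consistent detection across independent colonies therefore means what she took it to mean. Keep "present" for this population and carry on with the table.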